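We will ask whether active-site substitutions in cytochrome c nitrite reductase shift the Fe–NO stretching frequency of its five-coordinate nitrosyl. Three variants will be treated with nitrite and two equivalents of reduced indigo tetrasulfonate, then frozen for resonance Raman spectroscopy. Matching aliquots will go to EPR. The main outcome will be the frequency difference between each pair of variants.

Locating a weak band among those of the other hemes depends chiefly on filling the active site. Freezing after 30 minutes of reduction leaves at least one variant of this enzyme half occupied at best. An NO donor and an additional hour raise its nitrosyl EPR signal two- to threefold, to near full occupancy. We therefore adopt that treatment for our similar variants.

1. We will incubate 60 µM enzyme with 2 mM nitrite and 120 µM reduced dye for 30 minutes, anaerobically at pH 7.
2. We will add 30 equivalents of DEANO (1.8 mM), continue for 60 minutes, and freeze the Raman and EPR aliquots together.
3. We will record EPR spectra at 100 K at nonsaturating power. Double integrals will be converted to spin concentrations using 100 and 200 µM Cu-EDTA, then divided by active-site concentration to give approximate occupancy.
4. We will inspect the EPR line shapes before assigning Raman bands. The treatment may lessen the contribution of a minor six-coordinate species, and coordination number itself affects the frequency.
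5. Any variant that stays six-coordinate will be tested separately, since no benefit is established for that form. Two capped anaerobic 1 mm cuvettes will hold 10 µM enzyme, 2 mM nitrite and 20 µM reduced dye. At 30 minutes, they will receive either 300 µM DEANO or an equal volume of solvent. For an hour we will follow 375–380 nm (five-coordinate) and about 423 nm (six-coordinate), correcting for dye and nitrite. A clear gain means keeping the donor and freezing at the plateau. Otherwise, we will drop it and vary the time or amount of weak reductant.
6. We will collect Raman spectra at low laser power and compare successive scans for photolysis. We will then fit the band positions and report differences between variants of the same coordination number, with each occupancy alongside.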